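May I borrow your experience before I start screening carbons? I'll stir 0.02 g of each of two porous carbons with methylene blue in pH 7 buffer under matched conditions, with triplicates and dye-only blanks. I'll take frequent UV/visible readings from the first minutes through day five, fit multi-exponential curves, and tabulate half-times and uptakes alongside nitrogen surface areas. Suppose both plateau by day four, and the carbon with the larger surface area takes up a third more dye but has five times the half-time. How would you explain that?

I'd first ask whether the equation could create the difference. Multi-exponential fits can trade amplitudes against rate constants, so I wouldn't assign each term to a pore class. But with readings from the first minutes through a plateau, uptake and half-time can be read almost directly from the data. Another well-fitting equation might shift uptake by a few percent and half-time by roughly ten percent, far short of a third or fivefold.

Could the dye run out? At roughly 200 to 300 mg/g, 20 mg of carbon holds 4 to 6 mg, whereas 100 mL at 10 mg/L supplies only 1 mg. But exhausting both baths would give equal uptakes. If only the better adsorbent clears its bath, a third understates its capacity advantage.

So I'd take the result as real, because capacity and speed have different controls. The extra area probably lies in micropores, which nitrogen enters but methylene blue, roughly 1.4 by 0.6 nm, penetrates slowly or, in the narrowest, not at all. Filling a third more sites can't alone explain five times the wait, but hindered diffusion can. Since diffusion time scales with radius squared, grains about 2.2 times larger could too, so I'd compare matched sieve fractions before attributing the slower transport specifically to pore width.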